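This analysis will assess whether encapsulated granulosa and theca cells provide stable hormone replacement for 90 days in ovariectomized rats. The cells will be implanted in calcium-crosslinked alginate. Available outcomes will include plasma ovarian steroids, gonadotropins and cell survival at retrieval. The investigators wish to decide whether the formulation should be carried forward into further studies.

Stability will be judged from weekly estradiol through day 90, measured with progesterone against empty-capsule and ovary-intact controls. Explants will be checked for mineral. In some such implants, estradiol falls from about day 40–60 despite level progesterone, suppressed gonadotropins and largely viable cells. Laboratories report differing outcomes, so neither course will be assumed.

A decline over several weeks in estradiol alone will trigger a matched comparison with strontium gelling, which prevents it in coated omental capsules. Calcium will advance if estradiol holds, and strontium will replace it if it prevents an observed decline.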